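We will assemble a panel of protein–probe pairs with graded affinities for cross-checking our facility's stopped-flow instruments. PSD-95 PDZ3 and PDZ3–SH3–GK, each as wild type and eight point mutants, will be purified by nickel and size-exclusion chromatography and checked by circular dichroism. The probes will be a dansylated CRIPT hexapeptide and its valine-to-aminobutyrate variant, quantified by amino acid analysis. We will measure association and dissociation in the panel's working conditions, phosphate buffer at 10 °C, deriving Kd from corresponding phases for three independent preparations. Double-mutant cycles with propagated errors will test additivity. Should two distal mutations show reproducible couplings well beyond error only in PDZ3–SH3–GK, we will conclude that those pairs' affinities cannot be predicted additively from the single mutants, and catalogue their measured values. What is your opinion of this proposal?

The proposed conclusion is a modest one: certain double mutants have affinities that the single mutants do not predict, so their measured values will be catalogued. Any objection has to threaten that particular claim.

The main kinetic concern is that PDZ3–SH3–GK may occupy more than one conformation and give multiphasic traces. Dividing a dissociation rate from one phase by an association rate constant from another could create a false coupling found only in the longer construct. The plan, however, uses corresponding phases. The resulting constant may differ from the overall equilibrium affinity if binding involves additional steps, but it remains a consistently defined quantity for comparing instruments under the same analysis.

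Concentration errors are another candidate. Amino acid analysis establishes the probe concentrations, a common scale error cancels around a double-mutant cycle, and independent preparations expose variation in protein quality. Size exclusion and circular dichroism make aggregation or gross unfolding unlikely explanations. Circular dichroism could miss altered packing between domains, but such a change would be a real source of nonadditivity and would leave the conclusion intact. Very weak pairs may approach the instrument's dead time, although working at 10 °C slows their kinetics, and poorly resolved rates are unlikely to give reproducible couplings well beyond propagated error.

The dansyl group, phosphate and low temperature could each influence affinity or coupling. That would matter if the results were extended to unlabelled ligands or to signalling in neurons. Here, the labelled probes in this buffer are the very materials the facility will use. Likewise, distal coupling would not establish a particular allosteric pathway, but none is claimed, and its absence in isolated PDZ3 is plausible because neighbouring domains add interactions.

The proposal should go ahead as planned. The risk that couplings of the stated size and reproducibility would mislead appears low, and there is good reason for confidence in cataloguing those pairs by their measured values under the panel's working conditions.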